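PCR screening of grafted citrus is meant to reveal which shoots support the greening bacterium. Yet apparently resistant shoots on infected rootstocks can have positive stems, probably because bacteria keep arriving from below and dead ones still register.

PET scanning follows injected cells by a radioactive metal loaded into them. Dying cells shed the metal, which settles in bone and suggests that more cells went there than really did. In each case, something imported is mistaken for evidence about the place where it lands.

**Exercise**

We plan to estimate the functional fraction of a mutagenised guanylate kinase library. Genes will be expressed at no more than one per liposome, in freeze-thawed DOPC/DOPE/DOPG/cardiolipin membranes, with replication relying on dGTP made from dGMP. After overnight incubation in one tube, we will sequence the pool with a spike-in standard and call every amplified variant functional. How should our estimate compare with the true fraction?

**Solution**

Each compartment is judged through a small molecule that its neighbours also make, and any traffic between them will make recipients look like sources. Active liposomes are the rootstock or the labelled cells, and inactive ones are the stem or the bone. Dead variants do replicate among producers in this membrane, probably on leaked nucleotide. The estimate should run high, making the enzyme seem too tolerant of mutation.

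Neither charge nor single occupancy guarantees that a product stays private. Begin with 30 mol% cholesterol, reducing the phospholipids proportionally. Prepare known active and inactive liposomes separately, then incubate them alone and mixed 1:1 after the final thaw, with external DNase. Because cholesterol helps only partly, use template-specific qPCR to measure the inactive gene's gain from mixing before setting a threshold for "functional".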